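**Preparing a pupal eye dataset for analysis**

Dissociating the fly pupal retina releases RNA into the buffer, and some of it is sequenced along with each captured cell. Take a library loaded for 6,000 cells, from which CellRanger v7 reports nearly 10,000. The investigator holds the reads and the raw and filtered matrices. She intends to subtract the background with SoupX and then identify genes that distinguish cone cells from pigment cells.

Immediate correction could erase real markers, because surplus low-UMI barcodes can exaggerate SoupX's contamination estimate severalfold. When a log-UMI histogram reveals a separate low peak, first rerun CellRanger with `--force-cells` about 20% above a reliable expected recovery, here 7,200. Some of that peak should remain, and the cap must rise if none does. Then remove barcodes below the library's own trough, unless they show distinctive markers, and recluster before running SoupX with the full raw matrix. As the margin is only lightly tested, confirm that nearby caps yield similar estimates.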